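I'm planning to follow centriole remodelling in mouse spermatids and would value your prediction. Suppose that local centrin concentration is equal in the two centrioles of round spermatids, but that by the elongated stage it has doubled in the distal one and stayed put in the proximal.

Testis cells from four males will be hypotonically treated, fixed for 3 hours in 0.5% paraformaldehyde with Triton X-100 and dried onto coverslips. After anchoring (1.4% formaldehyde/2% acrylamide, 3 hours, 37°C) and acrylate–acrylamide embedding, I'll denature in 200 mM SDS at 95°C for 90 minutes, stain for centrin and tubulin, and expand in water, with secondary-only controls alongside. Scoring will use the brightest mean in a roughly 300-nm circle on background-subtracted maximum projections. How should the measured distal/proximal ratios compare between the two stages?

Taking a distal/proximal ratio within each cell cancels shared differences in staining, expansion and illumination. Comparing stages then cancels any constant bias between the centrioles. What survives is an error that affects one centriole preferentially and also changes with stage.

Differential retention or labelling could do this, since remodelling alters the proteins surrounding centrin, and secondary-only controls would not reveal it. However, hiding a doubling would require relative detection in the distal centriole to halve specifically in elongated cells. Both centrioles receive the same mild fixation and anchoring, while 90 minutes in hot SDS removes much of the packing that masks epitopes. Triton may extract soluble centrin, but the signal of interest is structurally bound. A modest bias is plausible, whereas a twofold one is unlikely.

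Geometry also need not cancel, because elongated cells tend to dry with their tails flat, and an end-on centriole can appear brighter than a side-on one. However, 300 nm in the gel corresponds to roughly 70 nm before expansion, so the circle samples a local patch. A maximum projection also takes the brightest plane without summing the whole depth. These features limit the effects of size and orientation, and the tubulin channel allows similar views to be compared. A circle of 300 nm in pre-expansion units would be more sensitive to centriole size.

The measured ratio should therefore be near 1 in round spermatids and rise to roughly 2 in elongated spermatids. With unsaturated images, the method should show the distal enrichment, although the exact fold change will be approximate.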